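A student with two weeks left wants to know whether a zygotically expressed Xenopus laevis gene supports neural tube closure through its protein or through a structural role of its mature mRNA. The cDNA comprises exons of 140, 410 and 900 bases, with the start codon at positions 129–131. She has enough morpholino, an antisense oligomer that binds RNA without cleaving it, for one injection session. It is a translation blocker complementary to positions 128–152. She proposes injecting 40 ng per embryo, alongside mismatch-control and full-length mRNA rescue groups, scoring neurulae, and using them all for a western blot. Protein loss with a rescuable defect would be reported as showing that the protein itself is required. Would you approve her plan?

Her argument needs the morpholino to remove the protein while leaving the mature RNA present and functional. It doesn't cleave, so direct destruction isn't the worry. But where does it sit? Exon one ends at 140, so the target covers its last thirteen bases and the first twelve of exon two. The full site exists only after splicing, yet in the precursor those thirteen bases lie right against the splice donor.

Would so short a match matter? Ordinarily I'd expect weak binding, but 40 ng is a substantial dose, frog embryos develop at cool temperatures, and morpholinos reach the nucleus. Because the gene is zygotic, its transcripts must be spliced with the oligomer present. Impaired splicing is therefore a real risk, though far from certain. Blocking translation also removes ribosomes from the message, which can change its stability, and the bound oligomer could disturb a functional fold.

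Now let me see whether her controls would notice. The western would show protein loss whether translation was blocked or the mature RNA had vanished. The mismatch control addresses general toxicity, but would lose these sequence-dependent effects along with the intended one. Rescue argues against an unrelated target, but full-length mRNA restores both RNA and protein, and if it retains the binding site it may simply soak up the morpholino. Both hypotheses could thus produce exactly her hoped-for result, with every embryo consumed by the blot.

What would separate them is an RNA that cannot make the protein. An early frameshift would leave nearly all of the transcript intact, and a PCR-made template should be feasible within days.

I would not approve it as written. Before her single session, she should prepare the rescue as a matched pair of morpholino-resistant mRNAs, one coding and one frameshifted. She should also reserve some neurulae from each group for RT-PCR, measuring correctly spliced endogenous transcript and persistence of the injected RNAs. If those RNAs are preserved, the protein falls and only the coding version rescues, she can confidently report that the protein is required.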